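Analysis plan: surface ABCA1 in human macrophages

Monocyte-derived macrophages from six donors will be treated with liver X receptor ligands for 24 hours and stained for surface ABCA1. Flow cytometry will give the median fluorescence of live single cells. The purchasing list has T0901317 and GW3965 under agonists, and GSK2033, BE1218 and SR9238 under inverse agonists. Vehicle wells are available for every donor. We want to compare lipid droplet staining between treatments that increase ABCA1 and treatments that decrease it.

Each ligand will be assigned to a group from its own measured change in ABCA1, above or below vehicle, in these macrophages. The purchasing categories cannot do this job. Related ligands favour different receptor-coregulator complexes, and BE1218 can partially activate an astrocytoma ABCA1 reporter although GSK2033 and SR9238 suppress it. Combining them unchecked could put an inducer in the decreased group and hide a lipid effect. That behaviour is documented only narrowly in tumour lines and conflicts with earlier reports, so we will assume neither direction here.

1. We will run concentration-response curves in the study medium, starting at or below 1 µM, with vehicle and a T0901317 curve for each donor.
2. From median fluorescence, we will calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle) within each donor, preserving negative values. We will check that vehicle staining is far enough above background to reveal a decrease.
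3. Plateaus near 100 will indicate full agonism, lower positive plateaus partial agonism, and negative values suppression. Groups will follow the response at the working concentration and be fixed before lipid data are examined. Differences within replicate error will not be ranked.
4. We will measure SRC1 recruitment to both isoforms by TR-FRET, giving more weight to LXRβ, whose potency tends to track cellular ABCA1 potency better. Full recruitment will not override a partial cellular response.
5. Non-recruiters will be tested against 3 µM 24-hydroxycholesterol for antagonism. Corepressor assays alone will not decide direction, because SR9238 displaces corepressors yet suppresses transcription.
6. We will confirm assignments with ABCA1 transcripts and viability, then compare lipid staining between groups, paired by donor.

Decreases will be reported as suppression, since blocking endogenous sterols could explain them without inverse agonism. Attribution to the receptor will remain cautious because T0901317 also activates PXR, and GSK2033 reportedly activates PXR, FXR and RXR.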